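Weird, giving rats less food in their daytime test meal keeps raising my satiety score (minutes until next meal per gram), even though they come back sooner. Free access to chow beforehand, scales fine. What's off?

Probably nothing is wrong with the rats. Dividing by grams inflates the score for small meals, because the wait also reflects a baseline pause and chow still in the gut. As an illustration, 4 g followed by 100 minutes scores 25, while 1 g followed by 70 minutes scores 70, despite the earlier return.

Instead, regress minutes to the next meal on estimated gut fullness. The intercept estimates baseline waiting, and the slope the extra delay per gram. Using timed intake records, start from zero after a long pause and update at each meal:

fullness = max(0, √(previous fullness) − k × gap/2)² + grams eaten

Gap is the time since eating stopped. Choose one emptying constant k that best predicts held-out control intervals, and recheck at 0.5 and 1.5 times it. Without earlier records, plot against grams eaten, though the intercept then includes leftover chow's effect.

For the next run:

- Give each rat no food and three portions it will reliably finish, perhaps 1, 2 and 3 g, in counterbalanced order on separate days.
- Record prior intake, remove chow two to three hours beforehand and test at a fixed time, to reduce and account for leftovers.
- Return chow at the same time in every condition, and define the next meal in advance, for example at least 0.3 g.
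- Fit a mixed model with rat as a random effect, or use survival analysis if some don't eat before the session ends.

If daytime waits remain long and erratic, test at dark onset, when rats eat more reliably, though waits then depend less on fullness.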